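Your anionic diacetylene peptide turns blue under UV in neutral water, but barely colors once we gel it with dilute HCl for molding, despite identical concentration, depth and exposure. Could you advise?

My best bet is that the acid changes the packing. Diacetylenes only polymerize when neighbors sit about 4.9 Å apart at the right tilt, and removing the peptide's charge can give a firm gel with the wrong geometry. Your neutral solution is already suitably assembled, even if it pours freely.

I'd polymerize in neutral water first and then mold with acid, although the gel may be weaker and shift toward purple or red. Try that on a small aliquot today, as it may be all you need.

To cure in the mold, stay near pH 7 and let a matrix such as cross-linked 10% multiarm PEG hold the shape, adjusting every component's pH before mixing. Or gel at neutral pH with about 10 to 20 mM calcium chloride, letting it diffuse in to avoid lumps. Test that first, since calcium can change the packing too.

The other possibility is that the HCl gel is cloudy and scatters the UV. Cut an exposed gel open: a blue skin over a pale interior points to poor penetration, so cast thinner and irradiate both faces. If even a thin smear stays pale, packing is the problem. Check too that no glass or plastic mold cover is blocking the UV.

If you need to acidify first, irradiate samples from pH 7 down to 4 and choose by absorbance integrated from 400 to 700 nm, since the best pH depends on the sequence. For even gels, add fresh glucono-delta-lactone powder, about one to two equivalents per carboxylate, fill the molds immediately, and leave them overnight in the dark. Slower acidification won't help if the protonated form itself packs badly.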